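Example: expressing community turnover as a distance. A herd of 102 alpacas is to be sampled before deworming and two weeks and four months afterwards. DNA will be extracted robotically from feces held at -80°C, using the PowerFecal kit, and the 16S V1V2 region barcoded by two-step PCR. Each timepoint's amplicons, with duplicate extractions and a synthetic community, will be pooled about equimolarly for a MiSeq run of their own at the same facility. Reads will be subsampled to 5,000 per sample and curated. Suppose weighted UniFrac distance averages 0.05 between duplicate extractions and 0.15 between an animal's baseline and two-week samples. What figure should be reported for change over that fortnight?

I notice first that the two distances cover different sources of variation. The duplicates share a sequencing run, whereas baseline and two-week samples do not, so the 0.05 captures extraction, amplification and read sampling but misses any shift between runs. Could that shift account for the 0.15?

It would have to be large. Distances don't combine by a simple rule, but as a rough guide I would need a run effect of 0.10 if the contributions added directly, or 0.14 if they combined like independent errors. That is two to three times the entire discrepancy between separate extractions. Here the storage, robotic extraction, primers, platform and facility are the same, and depth is equalized. Weighted UniFrac responds mainly to abundant lineages moving across substantial branch lengths, so rare contaminants and small sequence errors count for little, especially in high-biomass feces. I would expect a run effect around the duplicate distance or smaller. The synthetic community gives me a direct check across runs, although it is simpler than a fecal community.

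I also wonder about subtracting the 0.05 and calling the change 0.10. That would assume technical variation always pushes samples further apart along the direction of biological change. In practice it increases some branch differences and decreases others, so the duplicate distance is no fixed blank. Even the rough independent-error calculation leaves about 0.14, or 0.13 with a further run effect of 0.05, and neither is a valid formal correction.

I would report a mean within-animal weighted UniFrac distance of 0.15 over the fortnight, with 0.05 between duplicate extractions alongside as the within-run technical benchmark. I would also state that timepoints were sequenced separately and give the synthetic community's between-run distance. The likeliest reading is real community change over those two weeks, though the figure alone does not say how much deworming caused.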